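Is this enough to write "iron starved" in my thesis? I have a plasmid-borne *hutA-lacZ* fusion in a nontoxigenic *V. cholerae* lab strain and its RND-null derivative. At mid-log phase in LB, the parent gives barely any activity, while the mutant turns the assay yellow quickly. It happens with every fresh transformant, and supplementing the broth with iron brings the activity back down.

So far you can write that *hutA* expression is increased, iron status is undetermined, and Cpx activation is the leading explanation. Besides being repressed by Fur, *hutA* is strongly induced by the Cpx envelope stress response. RND loss activates that response in LB, raising *hutA* without a general rise in Fur targets.

Your rescue fits either account, since iron also switches off Cpx, presumably by repressing production of the vibriobactin these mutants seem to retain. Deleting *vibF* switches it off too. Reproducibility and a quiet parent cannot identify the regulator either.

Assay *irgA*, *tonB1* and *vibF* fusions beside *hutA* in the parent, the mutant and a *cpxR* deletion of each. Calculate mutant over parent within each pair, and monitor Cpx with *cpxP*. Verify that the fusions can respond, even without CpxR, using roughly 130 µM dipyridyl for an hour with and without equimolar iron.

If the others are flat and the *hutA* gap closes without CpxR, write "no evidence of iron limitation in LB." If several stay high, Fur derepression is supported. The known pattern rests on one background, so let your own strains decide.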